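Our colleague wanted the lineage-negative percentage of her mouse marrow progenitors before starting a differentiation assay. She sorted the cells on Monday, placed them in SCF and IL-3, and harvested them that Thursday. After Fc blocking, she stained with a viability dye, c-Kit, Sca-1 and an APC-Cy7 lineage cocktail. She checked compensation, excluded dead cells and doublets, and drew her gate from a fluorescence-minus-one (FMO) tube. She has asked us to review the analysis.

An FMO shows autofluorescence and spillover, but not nonspecific binding by the antibodies left out. That gap matters once mast cells accumulate in IL-3, typically from about two weeks, because they stain dimly and get counted as lineage-positive. Such cultures call for heparin and a boundary set with matched isotypes in the otherwise complete panel.

Her sorted cells spent only three days in culture, too short for that outgrowth. The FMO is therefore an appropriate control. She should keep her gate, report the percentage of live single cells below it, and start her assay.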